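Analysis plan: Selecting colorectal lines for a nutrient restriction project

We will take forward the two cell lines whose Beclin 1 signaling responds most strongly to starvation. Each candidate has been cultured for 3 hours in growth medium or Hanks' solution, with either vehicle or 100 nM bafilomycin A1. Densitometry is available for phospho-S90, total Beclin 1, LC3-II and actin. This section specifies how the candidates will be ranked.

Rankings will use vehicle lanes only. With P defined as phospho-S90 over total Beclin 1, each line's score will be P(starved, vehicle)/P(fed, vehicle).

Bafilomycin lanes will be excluded from scoring because this exposure can induce S90 phosphorylation in fed cells, probably through oxidative stress. A raised reference could make a strong responder look weak and cause us to select the wrong lines. Since the size of this effect is not established, we will report P(fed, bafilomycin)/P(fed, vehicle) separately for every line. We will not subtract it from starved values, because the effects may not add.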